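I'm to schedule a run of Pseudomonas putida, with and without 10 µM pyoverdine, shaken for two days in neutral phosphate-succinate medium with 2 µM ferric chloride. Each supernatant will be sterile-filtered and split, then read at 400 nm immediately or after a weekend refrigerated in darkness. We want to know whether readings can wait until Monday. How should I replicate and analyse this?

Continued growth in storage is the obvious worry, but filtration removes the cells.

I also notice that we're supplementing cultures with their own product. Controls that supply themselves can hide an addition's effect, as snail nerve tissue makes enough nitric oxide to mask an applied dose. Ferric chloride will probably have my controls making abundant pyoverdine, and the supplement, by delivering iron, may look inhibitory. An induction test would need fresh ferrous sulfate, added after the pyoverdine, to keep the baseline low.

But that error requires a comparison between supplemented and unsupplemented cultures. Mine compares each filtrate with itself, and however much pigment the cells made, both halves start out equal.

The ferric chloride stays. I'll start three flasks per condition on Wednesday, read on Friday and Monday, and report the paired percentage changes with a confidence interval.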